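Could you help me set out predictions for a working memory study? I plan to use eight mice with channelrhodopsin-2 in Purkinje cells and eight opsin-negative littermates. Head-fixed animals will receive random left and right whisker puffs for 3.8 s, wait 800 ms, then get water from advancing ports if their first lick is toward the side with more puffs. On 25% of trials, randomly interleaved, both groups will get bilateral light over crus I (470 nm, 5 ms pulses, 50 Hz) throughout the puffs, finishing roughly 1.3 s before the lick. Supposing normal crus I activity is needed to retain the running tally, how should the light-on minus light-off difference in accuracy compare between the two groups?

The useful starting point is what your subtraction removes. Light-on minus light-off takes out each mouse's baseline ability, and comparing that difference with the littermates' takes out visible flashes and warming, which should be similar in both groups. Anything else caused by driving Purkinje cells remains, because it happens only in the opsin-positive mice.

That includes a possible motor effect. Crus I is involved in orofacial movement, so a mouse might remember the correct side but misdirect its lick. For this to explain a sizeable accuracy loss, the disturbance would have to last about 1.3 s after the light ends and send the first lick to the wrong port, rather than merely slow it. Channelrhodopsin closes within tens of milliseconds, and Purkinje pauses and nuclear rebounds generally subside within hundreds. A lingering effect large enough to reverse choices is therefore unlikely. Lick latencies and omissions, which you can score separately from wrong choices, will give you a check.

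Altered sensing of the puffs would not cancel either, and it is more plausible because stimulation overlaps them and could move the whiskers. It would not reverse your prediction, but it limits the inference back from an accuracy loss to memory specifically. Stimulating only late in the puff train and finding that earlier puffs lose their influence on choice would help make that case.

If crus I is needed to retain the tally, expect a clearly negative light-on minus light-off difference in the channelrhodopsin mice and a difference near zero in their littermates. The key test is the genotype-by-light interaction. Stimulated opsin-positive mice should move towards chance, with flatter psychometric curves, while still licking promptly. Your design is suitable for testing that prediction as it stands.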